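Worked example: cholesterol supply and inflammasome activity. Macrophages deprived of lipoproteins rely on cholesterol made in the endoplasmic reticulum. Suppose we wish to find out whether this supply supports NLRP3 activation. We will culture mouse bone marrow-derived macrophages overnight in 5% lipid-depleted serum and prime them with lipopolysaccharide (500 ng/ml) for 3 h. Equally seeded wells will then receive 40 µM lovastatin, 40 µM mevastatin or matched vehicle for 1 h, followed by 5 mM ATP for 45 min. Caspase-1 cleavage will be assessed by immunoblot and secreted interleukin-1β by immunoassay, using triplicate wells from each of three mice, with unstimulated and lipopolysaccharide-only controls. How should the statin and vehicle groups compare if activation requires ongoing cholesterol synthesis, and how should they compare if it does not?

The statin concentration stands out, since 40 µM is far above that needed to inhibit isolated HMG-CoA reductase. Could it lower the readouts simply by harming the cells? That would require substantial injury within 105 minutes. Statin toxicity at such doses generally develops over many hours to days, largely as prenylated proteins turn over without replacement, and tens of micromolar are routinely used to shut down sterol synthesis in cultured cells. Loss of prenylation also tends to increase IL-1β release. Moreover, the drugs arrive after three hours of priming, when NLRP3 and pro-IL-1β have already accumulated. General toxicity is therefore unlikely to decide this comparison.

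Synthesis itself falls quickly once the enzyme is inhibited. The endoplasmic reticulum holds a small, rapidly exchanging share of cellular cholesterol, and these cells have little lipoprotein with which to replenish it.

If activation requires ongoing synthesis, both lovastatin and mevastatin should give weaker cleaved caspase-1 bands and less secreted IL-1β than vehicle after ATP. The reduction should appear in the cultures from each mouse, with the three mice serving as the independent replicates.

If activation does not require it, the statin and vehicle groups should show similarly strong caspase-1 cleavage and similar IL-1β release. In either case, unstimulated and lipopolysaccharide-only wells should show little or none of either signal.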